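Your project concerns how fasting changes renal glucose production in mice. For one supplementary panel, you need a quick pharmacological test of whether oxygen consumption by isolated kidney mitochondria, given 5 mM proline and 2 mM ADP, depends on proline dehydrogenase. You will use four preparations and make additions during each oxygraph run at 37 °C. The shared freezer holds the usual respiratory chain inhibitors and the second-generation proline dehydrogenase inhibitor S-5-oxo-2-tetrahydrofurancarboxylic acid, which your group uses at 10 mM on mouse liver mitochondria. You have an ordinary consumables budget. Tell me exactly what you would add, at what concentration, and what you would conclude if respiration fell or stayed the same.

Your substrates should outlast the oxygen. A 2 mL chamber holds about 0.4 µmol of oxygen, enough to phosphorylate at most 2 µmol of your 4 µmol of ADP, while barely denting 10 µmol of proline. Proline will therefore keep competing with any reversible inhibitor, so you should expect millimolar dosing and incomplete inhibition. Respiratory chain inhibitors cannot identify the enzyme, since antimycin blocks every route through ubiquinone and rotenone spares proline dehydrogenase itself.

The freezer compound is convenient, but it is also the lactone of L-2-hydroxyglutarate. At 10 mM, just 1% ring opening would give 100 µM of that metabolite, or 200 nmol per chamber, which is substantial beside respiration of perhaps 10 nmol of oxygen per minute. Kidney is well supplied with L-2-hydroxyglutarate dehydrogenase, which feeds electrons into the chain and produces another fuel, 2-oxoglutarate. Your inhibitor could thus support respiration while blocking proline oxidation. I do not know that hydrolysis is sufficient here, but use in liver does not exclude it, and an unchanged trace would be uninterpretable.

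S-tetrahydro-2-furoic acid is an inexpensive competitive inhibitor without that lactone. Assuming an inhibition constant near 1 mM and a proline Km of a few millimolar, 10 mM should remove roughly three quarters of the activity. Acidification or general respiratory inhibition could also lower the rate, but both are easily controlled.

Buy S-tetrahydro-2-furoic acid and add 10 mM, from pH-matched stock, during steady proline/ADP respiration in all four preparations. Then add 5 mM glutamate plus 2 mM malate to confirm brisk respiration remains possible. A fall with that recovery supports proline dehydrogenase dependence with good confidence. No change argues against dependence but cannot exclude it, because inhibition is competitive. Skip the freezer compound, which risks acting as fuel.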